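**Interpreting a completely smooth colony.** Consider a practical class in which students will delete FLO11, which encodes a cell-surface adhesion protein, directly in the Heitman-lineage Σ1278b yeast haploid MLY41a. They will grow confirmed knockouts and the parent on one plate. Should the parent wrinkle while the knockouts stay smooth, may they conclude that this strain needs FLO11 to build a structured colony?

A hasty verdict that this lineage's knockouts are all double mutants would discard a valid result. That concern belongs to strains inheriting the premature RIM15 stop found in MLY40α. In Heitman-lineage haploids, RIM15 loss intensifies the otherwise marginal smoothing caused by TPK2 or MGA1 deletion.

Here the parent is MLY41a, which has a working RIM15, and its direct derivatives share that allele, its ploidy and its mating type. The usual control is therefore sufficient. The students should score the plate and attribute the lost structure to deleting FLO11.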